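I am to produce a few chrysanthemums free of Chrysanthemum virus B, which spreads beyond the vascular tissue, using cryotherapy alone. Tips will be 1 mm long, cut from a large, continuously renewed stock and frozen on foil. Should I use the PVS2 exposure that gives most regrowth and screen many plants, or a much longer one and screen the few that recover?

Losing the cultivar is no concern, because the stock stays on the shelf. What bothers me is using recovery to tune a procedure whose purpose is selective death. Conditions kindest to the cells I want are probably kind to their infected neighbours. If PVS2 carries both through the nitrogen, I could screen a hundred chrysanthemums and find every one positive.

In potato, the related virus S persists after short, ordinary and moderately long exposures, and after long exposure without freezing. It sometimes disappears when freezing follows an exposure so long that only 3–5% regrow. That rests on few plants, and I can only suspect it holds here.

I'll take the longer route. I'll freeze pilot batches after 120, 135 and 150 minutes at 22°C, adjust until a few percent make real shoots, and then treat several hundred tips. A small batch at the regrowth optimum should tell me whether this was necessary. Every regenerant gets RT-qPCR at three months, and negatives get another after three months under glass.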